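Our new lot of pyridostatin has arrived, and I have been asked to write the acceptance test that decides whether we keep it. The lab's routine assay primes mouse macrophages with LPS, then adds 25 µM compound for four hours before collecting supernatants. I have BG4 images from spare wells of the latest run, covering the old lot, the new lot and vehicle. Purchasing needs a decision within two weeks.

Those wells all saw LPS first, which can prevent pyridostatin from raising BG4 signal at all. Perfectly good material could fail on these images. I need fresh, unprimed macrophages given vehicle, old lot or new lot, with both lots at 25 µM for four hours. For each lot, I'll calculate mean nuclear BG4 divided by the vehicle mean, repeating on three separate days. The new lot passes if its ratios stay above one and resemble the old lot's. If neither lot responds, I'll troubleshoot the assay before blaming the supplier.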